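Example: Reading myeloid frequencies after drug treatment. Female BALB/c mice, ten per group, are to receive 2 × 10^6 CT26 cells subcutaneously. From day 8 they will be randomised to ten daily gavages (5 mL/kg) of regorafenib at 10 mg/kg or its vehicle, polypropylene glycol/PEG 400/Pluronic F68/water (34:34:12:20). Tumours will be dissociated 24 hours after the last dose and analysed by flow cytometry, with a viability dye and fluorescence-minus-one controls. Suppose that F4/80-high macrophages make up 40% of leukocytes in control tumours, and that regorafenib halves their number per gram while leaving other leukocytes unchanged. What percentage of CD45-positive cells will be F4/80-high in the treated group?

Start with 100 leukocytes in a given weight of control tumour: 40 are F4/80-high macrophages and 60 are something else. The same weight of treated tumour holds 20 macrophages and the same 60 others. The lost macrophages leave the denominator as well as the numerator, so there are now 80 leukocytes in all.

Before harvest, the vehicle could conceivably shift myeloid numbers, since glycols and surfactants are not wholly inert. But each mouse gets only about 0.1 mL a day by mouth, PEG and Pluronic have limited access to a subcutaneous tumour by that route, and both groups get the same mixture. Any vehicle effect is already in your 40% baseline. It would take a substantial interaction with the drug to distort the comparison, and nothing here suggests one.

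Next, the cells must survive digestion, filtering and the viability gate. Macrophages are adherent, and some will stay in undigested tissue or on plastic. If the same fraction is lost in both groups, the halving carries through. To erase the difference, treated tumours would have to release their macrophages twice as efficiently relative to other leukocytes, which is unlikely with matched digestion.

Finally, the recovered cells must land in the right gate. Macrophages that merely dimmed their F4/80 would remain CD45-positive, giving 20 out of 100. That would enlarge the other leukocyte population, however, and you have specified that it is unchanged. Tumour shrinkage and changes in CD45-negative cells do not enter this ratio.

You should therefore expect 20/80, or 25% of CD45-positive cells, to be F4/80-high. The other leukocytes will rise from 60% to 75% without any increase in their number per gram. Tumour weights and counting beads will let you show the twofold depletion directly.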